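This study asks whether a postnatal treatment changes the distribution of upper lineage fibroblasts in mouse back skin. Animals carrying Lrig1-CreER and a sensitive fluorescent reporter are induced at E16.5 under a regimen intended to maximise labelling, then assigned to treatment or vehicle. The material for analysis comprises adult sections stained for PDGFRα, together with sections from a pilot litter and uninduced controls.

**Baseline.** Reticular dermis will not serve as a negative control, because efficient induction labels it without treatment. Efficiency will be established in the pilot. Label mainly in arrector pili and dermal papilla will indicate sparse induction. Efficient induction should additionally mark papillary dermis, numerous sheath cells, reticular fibroblasts and infrequent Sca1+ cells in the adipocyte layer. Since supporting data are limited, baseline fractions will be measured directly.

**Outcome.** For each animal and compartment, reporter-positive PDGFRα+ counts will be divided by total PDGFRα+ counts. Sheath cells will be separated from interfollicular fibroblasts, and mature adipocytes from stroma. Sca1 will be used to check deep cell identity.

**Primary comparison.** Reticular fractions will be compared between identically induced treatment and vehicle groups at the same hair cycle stage. Deep label alone will not be interpreted as migration or fate change.

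**Controls.** Leakiness will be judged in uninduced animals, and reticular label will not justify exclusion. Claims requiring lineage separation will need a complementary E16.5 Dlk1-CreER trace.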